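Heparin is added to cultured cells to release endothelial lipase, a fat-splitting enzyme, for assay. At body temperature, however, the freed enzyme steadily loses activity, and enough heparin hastens the loss, for unknown reasons. A late reading understates what was harvested.

Size exclusion chromatography is meant to sort a protein's single molecules from its pairs. Yet some proteins drift back into a mixture in the refrigerator, and a fraction that crystallises when fresh can stop doing so. In both cases, the tube's label describes how its contents began.

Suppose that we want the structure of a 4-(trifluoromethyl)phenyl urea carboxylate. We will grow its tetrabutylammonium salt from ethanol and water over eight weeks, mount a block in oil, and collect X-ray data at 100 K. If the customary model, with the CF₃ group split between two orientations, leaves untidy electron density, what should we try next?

This sample also has a long wait between identification and measurement, and molecules left in solution are free to go on reacting, trading the original form for later ones. The growth vial corresponds to the warm assay tube or the chilled fraction, and the synthetic formula to the outdated label. A third orientation might improve the fit while crediting the crystal with fluorine that it has lost.

An aryl CF₃ group can become a carboxylic acid during weeks in aqueous ethanol, although the evidence rests on one salt of this kind. So delete the fluorines and inspect the difference map, which shows unexplained density. Two peaks about 123° apart around a planar carbon indicate carboxyl, whereas three about 106° apart, or a ring, suggest CF₃. Examine the mother liquor, washed crystals and original solid by high-resolution mass spectrometry, looking for a loss of 23.998 Da. Return to disorder only if fluorine is supported. Unlike protein pairing, this change will not reverse, so report any acid as a different compound, and seek the parent by growing fresh material quickly in dry solvent.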